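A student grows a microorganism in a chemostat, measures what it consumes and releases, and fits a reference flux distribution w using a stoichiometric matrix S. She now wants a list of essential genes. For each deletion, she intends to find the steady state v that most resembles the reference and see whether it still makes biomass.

**1. Why is Σ|vᵢ − wᵢ| a poor measure of resemblance?**

Multiplying a reaction's coefficients by θ divides its flux by θ. Its penalty changes although its chemistry doesn't, so essentiality can depend on notation. Squaring shares this flaw.

**2. Which quantity escapes this?**

Metabolite turnover does, because θ cancels in tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ, calculated with reversible reactions split into nonnegative directions.

**3. What should she solve?**

She should minimize Σₘ|tₘ(v) − tₘ(w)| over intracellular metabolites, with Sv = 0, bounds enforced and deleted reactions closed, then inspect biomass flux.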